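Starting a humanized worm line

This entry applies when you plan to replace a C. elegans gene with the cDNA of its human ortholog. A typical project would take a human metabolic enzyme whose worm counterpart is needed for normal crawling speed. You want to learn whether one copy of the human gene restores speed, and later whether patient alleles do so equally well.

1. Assemble native promoter, GFP::T2A, in-frame cDNA with stop codon, unc-54 3′ UTR, and the loxP-flanked neomycin resistance and pharyngeal GFP cassette. This gives at least partial rescue for PTEN at daf-18, where simply using the native promoter and UTR can mimic a deletion despite correct insertion and transcription.

2. Keep every element, and skip cassette removal. We do not know which one rescue depends on.

3. Cut just past the start codon and repair with roughly 500 bp arms bordering the worm reading frame. Repeat without the human gene, so that your null is matched.

4. Measure reference, null and wild-type speeds on the same day. The layout is established for one gene, so yours needs its own confirmation.

5. If a verified, transcribed reference fails, overexpress it from an array in the null's relevant tissue. Rescue makes an expression redesign worth trying. Otherwise, check for protein, then consider editing conserved residues in the worm gene.

6. Build patient alleles identically, including a known inactive variant to show that rescue requires activity. Start these only after the reference clearly rescues.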